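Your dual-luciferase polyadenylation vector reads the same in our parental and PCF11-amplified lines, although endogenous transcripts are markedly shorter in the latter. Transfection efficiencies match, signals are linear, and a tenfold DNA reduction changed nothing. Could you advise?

The likeliest explanation is transient transfection itself. Plasmid reporters can mask differences in poly(A) site choice between lines, possibly because processing is coupled to transcription in chromatin. Your checks argue against detector saturation or DNA overload, but less DNA is no substitute for integration.

I would work through these possibilities in order:

1. The reporter needs integrating. Move it and a no-site control into piggyBac, make three independent pools per construct in each line, and select for about two weeks to clear free plasmid.
2. The site is saturated. A site such as SV40 late is already used almost completely, so extra PCF11 has little to add. Compare your downstream/upstream luciferase ratio with no-site and strong-site controls. If it matches the strong control, substitute a weak proximal site from a gene that shortens in your cells.
3. The insert lacks its context. PCF11 couples cleavage to termination, so include roughly 200 to 300 bases on each side of the cleavage site.
4. Luciferase is masking an RNA difference. Cryptic promoters, splicing or differing IRES activity can distort the ratio. Measure readthrough versus upstream RNA by RT-qPCR, with DNase treatment and no-RT controls, and confirm cleavage by 3′ RACE.

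Before making pools, quickly run no-site, strong-site and two or three weak-site constructs transiently, normalising to each line's no-site control. Include PCF11 knockdown, which should increase readthrough at a responsive site. This identifies a good site but does not validate transfection for comparing lines.

Integration may not restore the difference in every pair of lines, so check the pools against endogenous long/total isoform qPCR, which can also serve as your fallback assay.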